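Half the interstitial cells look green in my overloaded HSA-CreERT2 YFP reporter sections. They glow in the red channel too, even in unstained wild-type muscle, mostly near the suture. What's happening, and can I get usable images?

This is almost certainly autofluorescence, since it appears in both channels in unstained wild-type muscle. The likeliest source is macrophages and other inflammatory cells reacting to the suture, with contributions from old blood and necrotic debris. It isn't evidence of Cre leak, and you should be able to get good images.

I'd work through these in order:

1. Section farther from the suture, ideally at the midbelly, and use the same level in every animal. This also keeps surgical damage out of your overload analysis.
2. Quench with 0.1% Sudan Black B in 70% ethanol, filtered, for 10 to 20 minutes after immunostaining. Rinse in PBS without detergent and use aqueous mountant. It adds some far-red background, so choose TrueBlack if you need that channel.
3. Detect YFP with an anti-GFP antibody, starting around 1:500, and an Alexa Fluor 647 secondary, paired with TrueBlack. Autofluorescence is much weaker in far red, and quenching can dim native YFP. A chicken or rabbit primary avoids the endogenous mouse IgG in inflamed muscle.
4. Capture an unused red channel alongside each image. Real YFP gives little signal through a Texas Red filter, so objects bright in both can be masked. Set exposures and thresholds on overloaded wild-type sections processed identically.
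5. For new tissue, perfuse with PBS to clear blood, fix in 2 to 4% paraformaldehyde for about two hours, and cryoprotect in sucrose. Long fixation raises background, but skipping it lets soluble YFP wash out.

For a quick pilot, stain adjacent reporter and wild-type sections with and without quencher, adding laminin to outline fibers. CD68 on another section will show whether the glowing cells are macrophages.

If the background persists, use spectral unmixing on a confocal, or anti-GFP with DAB after a thorough peroxidase block. Only interstitial staining that is specific to anti-GFP and absent from overloaded wild types would make me investigate recombination outside fibers.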